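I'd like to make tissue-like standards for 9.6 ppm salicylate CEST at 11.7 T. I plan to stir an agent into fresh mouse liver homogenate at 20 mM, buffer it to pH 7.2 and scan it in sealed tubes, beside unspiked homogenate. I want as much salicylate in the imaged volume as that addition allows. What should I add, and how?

Background saturation from tissue proteins is the common concern, but your unspiked tube lets you subtract it.

With active esterases around, you might wonder about supplying a precursor. In living mice, aspirin DL-lysine is rapidly hydrolyzed and gives more kidney contrast than sodium salicylate itself, probably because more of the dose gets there. An advantage of that kind requires a journey, in which compounds can divide differently between the target and the rest of the body.

In a mixed, sealed tube, everything you add is already at its destination. One mole of aspirin yields at most one mole of salicylate, so even complete conversion could only equal direct addition.

Use ordinary sodium salicylate. Mix one volume of 200 mM stock with nine volumes of buffered homogenate, and give the blank the same volume of solvent. Bring both to pH 7.2, seal them and scan them at the same temperature.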